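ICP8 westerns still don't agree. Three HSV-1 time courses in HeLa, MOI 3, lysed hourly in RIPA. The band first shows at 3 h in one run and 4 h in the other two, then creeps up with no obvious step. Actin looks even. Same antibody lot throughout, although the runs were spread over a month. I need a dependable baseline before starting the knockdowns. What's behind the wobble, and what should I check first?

My best bet is unsynchronised infection. If virus goes on at 37°C, entry is spread across the adsorption period, and at MOI 3 cells also receive quite different doses. That said, 3 to 4 h is a normal onset, the difference is only one sampling interval, and ICP8 accumulates gradually even in a good run, partly because cells infected together can start expressing hours apart.

Bind virus for an hour at 4°C, wash cold, then add 37°C medium and call that time zero. Rewarm identically each run and keep plates warm between harvests, since a few degrees of cooling delays expression. Use MOI 10 to 20 if it suits the knockdowns, though a high dose can mask modest effects.

Next I'd suspect drift in effective MOI over the month. Use single-use aliquots from one stock, match confluence and count a spare well before infecting.

Detection is the other candidate, since first appearance depends on transfer and exposure, which even actin won't vouch for. Check this first because it's quickest: run the 2 to 6 h lysates from all three experiments on one gel. If they agree, it was the blotting. If not, compare cold binding with your usual method and stain for ICP4 at 3 h to see how evenly infection starts. If it's still too uneven, shifting to 39°C instead may tighten onset. Confirm that in HeLa with the same stain, and include 39°C mocks because heat alters host transcription.

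For the baseline, quantify against total protein, include a shared 8 h reference lysate and compare whole curves. If some wobble remains, a non-targeting control in every run will account for it.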